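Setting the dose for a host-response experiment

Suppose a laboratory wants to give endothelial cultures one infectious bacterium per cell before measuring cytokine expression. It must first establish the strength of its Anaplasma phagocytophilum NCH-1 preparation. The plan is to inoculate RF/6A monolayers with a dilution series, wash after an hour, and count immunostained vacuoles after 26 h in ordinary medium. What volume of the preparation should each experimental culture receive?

The volume depends on a titer that this plan will underestimate. From about 18 h, vacuoles expel their contents by exocytosis. Some of the released bacteria establish small secondary vacuoles, but by 26 h the count is only about a quarter of that obtained with release blocked. A dose calculated from it would be roughly four times too large.

Preserve the first round by adding chloramphenicol to the titration wells at 16 h, to 105 µM (34 µg/mL), and leaving it there. Fix at 24 to 26 h in ice-cold methanol for 10 min, then stain with DAPI and P44 antiserum. Average four 40× fields per dilution, using wells with fewer than 50 double-positive vacuoles per field and counts that halve with each twofold step.

Titer in units/mL = mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ inoculum volume in mL.

Multiplying an untreated count by four is no substitute, since the deficit probably depends on when the cells are fixed. For one unit per cell, divide the number of cells by the titer from the treated wells, and deliver that many milliliters.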